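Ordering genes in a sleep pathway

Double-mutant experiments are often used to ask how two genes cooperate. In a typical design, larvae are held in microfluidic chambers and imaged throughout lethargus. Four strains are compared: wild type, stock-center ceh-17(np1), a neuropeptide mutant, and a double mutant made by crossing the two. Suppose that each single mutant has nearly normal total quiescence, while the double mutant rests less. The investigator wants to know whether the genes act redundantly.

A quick verdict of redundancy could credit two genes with the effect of one. The ceh-17 stock carries fln-2(ot611), and this or another variant masks its quiescence deficit. Building the double mutant may simply have removed the suppressor. Genotype fln-2 in all strains and crossing males, outcross to verified wild type, and repeat the comparison with ot611-free lines alongside the original stock. Also test whether sleep bouts lengthen after longer motion bouts, using a genotype-by-motion-duration interaction with bouts grouped by animal. Both stock and outcrossed ceh-17 mutants are impaired in this response.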